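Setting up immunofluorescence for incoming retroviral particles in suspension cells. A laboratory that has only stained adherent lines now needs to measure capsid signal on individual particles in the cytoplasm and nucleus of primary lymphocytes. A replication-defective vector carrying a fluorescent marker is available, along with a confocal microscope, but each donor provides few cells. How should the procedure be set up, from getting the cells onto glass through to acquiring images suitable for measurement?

Infect the cells in suspension, then settle them onto a small area of coated glass and do all the staining there, since centrifuge washes are where scarce cells disappear. For HIV-based vectors, host CPSF6 hides nuclear capsid from antibodies, mimicking uncoating even when cytoplasmic particles stain brightly. In activated CD4+ T cells, efficient staining needs both PF74, which displaces CPSF6, and methanol. Work out handling on Jurkats first, then compare neither treatment, each alone and both in your primary cells, since requirements vary by cell type.

1. Infect 100,000 to 200,000 cells per condition, spinoculating at about 1,200 g for 60 to 90 minutes. Titrate the dose to give separate spots. The marker must be in the particle, such as tagged integrase for HIV, because an expressed reporter won't locate incoming cores.

2. After nuclear entry, add 15 µM PF74 or DMSO for the final 2 hours, including settling. Shorten this if staining holds up.

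3. Keeping the drug present, wash in serum-free medium and settle onto poly-L-lysine-coated #1.5 glass in 96-well plates or small chambers for 15 to 30 minutes at 37°C. Try Cell-Tak if retention is poor. Avoid cytospins, which distort the thin cytoplasm.

4. Gently add an equal volume of 8% formaldehyde and fix for 15 minutes. Pipette down the wall and never let wells dry.

5. Wash, permeabilize with 0.2 to 0.5% Triton for 10 minutes, then extract with ice-cold methanol for 10 minutes (checking that the marker survives). Wash and block in 3% BSA for 30 minutes.

6. Stain for capsid and lamin B1 overnight at 4°C, then apply cross-adsorbed secondaries at 1:500 for an hour. A surface stain before permeabilization helps exclude externally bound particles. Use a non-hardening mountant to preserve cell shape.

7. Acquire whole-cell stacks with a 60x or 63x, 1.4 NA objective, a pinhole of 1 Airy unit, 70 to 90 nm pixels and 0.2 µm steps. Scan sequentially, avoid saturation, keep settings fixed and register channels with multicolor beads.

8. Detect particles in 3D using the marker, then measure background-subtracted capsid intensity, so that weakly stained particles still count. Score envelope-associated spots separately, aiming for 30 to 50 cells per condition and at least three donors.

Include no-vector and single-color controls, plus vector on glass as an intensity reference in each run. PF74 can open and relocate nuclear capsids, so assess position, integrity and DNA exposure without it. It may also make spots disappear, so compare nuclear marker counts with the DMSO control.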